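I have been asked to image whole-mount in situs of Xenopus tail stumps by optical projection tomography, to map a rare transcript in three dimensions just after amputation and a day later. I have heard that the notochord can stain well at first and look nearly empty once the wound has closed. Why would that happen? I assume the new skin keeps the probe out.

That fading does occur, on qualitative evidence from two scarce transcripts, and tomography cannot recover stain that never formed. Resealing is the likely reason, though a true decline or reagent trapped in fresh cuts could also explain it. I will fix one-day tails, recut half, and stain both sets with antisense and sense probes beside fresh-cut controls. Anything sense reproduces is background. If both sets are faint, I will try longer development and allow for low expression. If both stain specifically, I will scan as planned. If only recut notochords do, I will open every fixed sample before staining.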